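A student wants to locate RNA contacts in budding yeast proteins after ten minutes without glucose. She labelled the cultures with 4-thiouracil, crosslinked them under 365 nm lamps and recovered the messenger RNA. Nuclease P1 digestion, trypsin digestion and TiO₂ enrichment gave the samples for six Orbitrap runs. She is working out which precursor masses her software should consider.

A precursor weighs as much as its peptide plus whatever RNA remains at measurement. Three considerations determine what to enter.

First, P1 yields 5′-monophosphates and the photoreaction expels H₂S. This predicts the peptide mass plus 306.0253 Da.

Second, an incompletely trimmed dinucleotide contains two phosphates. Losing its uncrosslinked nucleoside could leave both on one nucleotide, adding HPO₃ and giving the peptide mass plus 385.9916 Da. Whatever its true origin, this can be the leading species. She must include both masses, because its spectra fit neither the monophosphate nor an intact dinucleotide.

Third, adducts break in the collision cell and obstruct trypsin. She should therefore specify cleavable adducts, any attachment residue and at least two missed cleavages.

Precursor mass cannot locate the second phosphate. Persistence after lambda phosphatase assigns it to the nucleotide for the class, provided a separate search shows ordinary phosphopeptides dropping. Each site also needs several fragments ruling out phosphorylated serine, threonine or tyrosine.

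Independent confirmation of this dominance is lacking, so she should rank the adducts herself.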